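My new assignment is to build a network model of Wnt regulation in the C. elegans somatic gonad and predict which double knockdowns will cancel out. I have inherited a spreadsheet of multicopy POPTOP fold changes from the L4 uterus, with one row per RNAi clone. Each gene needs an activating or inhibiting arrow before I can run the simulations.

Every prediction will depend on those arrows, and this spreadsheet cannot supply their signs. If I treated brighter knockdowns as lost inhibitors, I would get LIT-1 backward, since it activates the pathway but its loss roughly doubles or triples uterine POPTOP. The array can go up with nuclear POP-1, just when I would expect repression. Flipping all the signs would also fail, because depleting LIT-1's partner WRM-1 slightly dims it.

I will keep the arrows unsigned and request two measurements for the genes that matter most. One is nuclear GFP::POP-1 in the L4 uterus. The other is seam cell number after maternal treatment, compared with the normal 16 per side. A bright knockdown with excess nuclear POP-1 and missing seam cells earns a tentative activating arrow. Reduced nuclear POP-1 with extra seam cells would support an inhibiting one. Even those arrows remain provisional, as seam fate is indirect evidence.

Labs have not all found the same behavior, so I will also request a lit-1 control under our conditions. I will predict cancellation only for corroborated genes.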